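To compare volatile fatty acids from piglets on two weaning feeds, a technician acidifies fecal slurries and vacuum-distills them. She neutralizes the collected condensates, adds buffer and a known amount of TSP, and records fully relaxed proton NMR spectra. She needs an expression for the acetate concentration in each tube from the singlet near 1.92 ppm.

In a fully relaxed spectrum, each proton contributes equally. A resonance from N protons at concentration C therefore has area A = kNC, with k shared by everything in the tube. Integrating across width w gives I = kNC + bw, where b is the mean height of any underlying signal.

That last term matters in centrifuged fecal water and methanol–chloroform extracts, which can retain broad background at 1–5 ppm, probably from macromolecules. Such samples may need ultrafiltration or a baseline subtraction tuned against filtered aliquots.

These tubes, however, contain distillates. Proteins and polysaccharides are not volatile and stay in the flask, so that source of b is absent and ordinary integration applies.

Acetate's methyl group gives I(acetate) = 3kC(acetate), and the reference gives I(TSP) = 9kC(TSP). Dividing cancels k:

C(acetate) = 3 × C(TSP) × I(acetate)/I(TSP).

The technician should phase and integrate as usual and use this expression. To report amounts per gram of feces, she then accounts for volumes, distillation recovery, and sample mass.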